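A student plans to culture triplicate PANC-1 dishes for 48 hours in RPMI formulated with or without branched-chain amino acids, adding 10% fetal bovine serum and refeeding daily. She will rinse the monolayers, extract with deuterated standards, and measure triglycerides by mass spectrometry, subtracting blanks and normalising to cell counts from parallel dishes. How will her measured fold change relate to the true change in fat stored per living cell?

Her measured fold change should closely match the true change in triglyceride per living cell, within the scatter of triplicate dishes. If stores double, she should measure roughly a doubling.

The deuterated standards correct for extraction losses and differences in ionisation, and the blanks remove background from solvents and plastic. Rinsing removes serum lipids, which both groups receive equally in any case. The restricted cells will probably divide more slowly, so their dishes will hold fewer cells at 48 hours, but counts from identically treated parallel dishes account for that.

Leucine, isoleucine and valine are essential, so could she end up measuring lipid in dying cells with failing mitochondria? To distort the ratio, such cells would have to make up a substantial share of the rinsed monolayer, which is unlikely here. Ordinary serum at 10% supplies each of these amino acids at very roughly a few tens of micromolar, around a tenth of the usual supply, and daily feeding renews it. PANC-1 cells can also recover amino acids through autophagy and by engulfing and digesting serum protein. Two days under these conditions should slow growth while leaving the cells largely viable. Most cells that do die will detach and be lost during feeding and rinsing, dropping out of both the extract and the count.

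She can therefore divide the blank-subtracted, standard-corrected triglyceride by cell number for each condition, and read the restricted-to-control ratio as the change in fat stored per living cell under branched-chain amino acid restriction.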